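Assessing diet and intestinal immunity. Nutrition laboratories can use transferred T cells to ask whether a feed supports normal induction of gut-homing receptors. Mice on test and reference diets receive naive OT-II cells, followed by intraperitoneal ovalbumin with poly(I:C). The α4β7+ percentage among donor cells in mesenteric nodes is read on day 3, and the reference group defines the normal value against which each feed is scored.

This normal value partly reflects the number of cells injected. Although competition might be expected to lower it, transfers of 50,000–200,000 raise it relative to 5,000. The difference resolves by day 5, without detectable changes in CXCR5+ frequency or relative egress. Before scoring feeds, test all three inputs on both days and subtract the lowest-input percentage from the others, reporting confidence intervals. Then use the smallest adequate input throughout. Whether altered diets show the same bias is unknown, so include a 5,000-cell day 3 group for each.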